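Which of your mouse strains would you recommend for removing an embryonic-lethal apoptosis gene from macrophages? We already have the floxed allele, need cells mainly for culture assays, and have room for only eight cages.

I would use LysM-Cre (Lyz2-Cre, JAX 004781), on a background matching your floxed line. It needs no induction and keeps the colony simple. Once established, cross flox/flox mice carrying one Cre copy to flox/flox mice without Cre, so half the pups are knockouts and half are littermate controls. Two or three breeding cages leave five or six for weanlings, and freezing marrow stretches each mouse across several experiments.

LysM-Cre also deletes in neutrophils and can be incomplete in marrow cultures, so check protein loss in every batch. If the gene is needed for survival, cells that escape deletion can take over. Caspase-8 and FADD are the classic cases, because their loss permits necroptosis. A Ripk3 or Mlkl null background prevents this, but costs cages and can alter the phenotype. If your gene is caspase-8, first try flox/flox marrow in 100 ng/mL recombinant M-CSF, avoiding L929 medium and a null allele, which may bring deletion early enough to kill progenitors. This does not work in every lab, so pilot yield and deletion.

If deletion impairs differentiation, choose Rosa26-CreERT2 instead and treat the cultures with about 0.5 µM 4-hydroxytamoxifen for two to three days once the macrophages have formed. Include treated Cre-positive cells without the floxed allele to control for Cre toxicity. Cx3cr1-Cre is more useful if you later focus on tissue populations such as microglia.

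Getting your first knockouts takes two generations, or roughly five to six months. Meanwhile, treating flox/flox macrophages with TAT-Cre protein or a Cre virus can show whether they tolerate deletion, without using any extra cages.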